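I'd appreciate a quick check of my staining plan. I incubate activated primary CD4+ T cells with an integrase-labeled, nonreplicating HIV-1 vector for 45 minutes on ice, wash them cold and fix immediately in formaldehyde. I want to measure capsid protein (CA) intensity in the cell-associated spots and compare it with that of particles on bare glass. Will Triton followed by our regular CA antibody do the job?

Yes, it will. CA becomes hard to stain in T cells once capsids enter the nucleus and are coated by CPSF6, and that is when PF74 and methanol are both needed. Your cells stayed on ice until fixation, so the particles are still at the surface and have never met nuclear CPSF6.

Fix in 4% formaldehyde for 15 minutes, wash, and permeabilize with your usual Triton step so that antibody can cross the particle envelope. Block, then apply the primary and secondary antibodies. Include cells without vector to assess background, and stain the particles on glass in the same way.

Collect unsaturated stacks at fixed settings and outline the spots in three dimensions from the integrase channel. After subtracting background, divide each spot's mean CA intensity by the average for the glass-bound particles.

Single bound particles should center near 1, since they have not fused and still hold all their CA. Inspect much brighter spots for aggregates before summarizing the results by donor.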